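A microscopist staining Toxoplasma cysts would naturally assume that identical buffers make young and old cysts comparable. Yet mild detergent, left in throughout, can wash a membrane-associated protein off the rim of older cysts, so that it seems to move inward with age.

A structural biologist might similarly trust a native gel. But a loosely assembled complex, treated with a cross-linker, can split in the gel while remaining whole in solution, possibly because the reagent weakens a contact. In both cases, the procedure creates an absence that gets blamed on the specimen.

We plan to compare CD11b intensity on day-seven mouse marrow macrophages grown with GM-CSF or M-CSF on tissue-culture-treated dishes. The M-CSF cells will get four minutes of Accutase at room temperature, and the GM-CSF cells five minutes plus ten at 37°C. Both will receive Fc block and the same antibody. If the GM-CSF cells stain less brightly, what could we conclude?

The measured molecule must first survive a treatment meant to loosen something else. Such treatments tend to take exposed material too.

| Part | Cysts | Complex | Macrophages |
|---|---|---|---|
| Treatment | Detergent | Electrophoresis | Detachment |
| Casualty | Rim protein | Weak contact | CD11b signal |
| False reading | Protein moved | Sample fell apart | Expression is lower |

The GM-CSF value will err low, so we could not attribute the difference to the growth factor.

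On these cells, warm Accutase lowers CD11b staining, probably by proteolysis, whereas ten minutes at room temperature leaves it comparable to an enzyme-free harvest. Give the GM-CSF dishes ten timed minutes on the bench, collect loose cells into cold medium with 10% serum, gently scrape the rest and pool them. Before interpreting a difference, check each culture type against a parallel dish scraped after 15 minutes in EDTA on ice.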